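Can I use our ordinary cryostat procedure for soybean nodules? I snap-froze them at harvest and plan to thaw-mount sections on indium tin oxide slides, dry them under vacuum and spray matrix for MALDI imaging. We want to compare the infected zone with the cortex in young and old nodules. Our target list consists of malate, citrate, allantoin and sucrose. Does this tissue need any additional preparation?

Your targets are all small, soluble metabolites, so fresh-frozen sections are the right choice.

Nodules call for different handling when the aim is to image N-glycans released from proteins by an enzyme. Unfixed sections can then give nothing, possibly because the glycoproteins wash off or remain inaccessible, and formalin fixation with paraffin embedding is the default. Even there, experience varies among labs, and you would need to confirm it on a trial section. Your experiment involves no enzymatic release, and the fixative and solvent baths would extract the compounds you want.

Go ahead with your plan. Keep the nodules frozen until cutting, mount young and old sections on the same slide, and dry them promptly. Leave them unwashed and apply a matrix suited to your targets, keeping the spray dry enough to limit spreading. Negative mode usually suits the organic acids. Before the full run, image one spare section beside spotted standards to confirm that the targets are detectable and that their signals stay within the tissue outline.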